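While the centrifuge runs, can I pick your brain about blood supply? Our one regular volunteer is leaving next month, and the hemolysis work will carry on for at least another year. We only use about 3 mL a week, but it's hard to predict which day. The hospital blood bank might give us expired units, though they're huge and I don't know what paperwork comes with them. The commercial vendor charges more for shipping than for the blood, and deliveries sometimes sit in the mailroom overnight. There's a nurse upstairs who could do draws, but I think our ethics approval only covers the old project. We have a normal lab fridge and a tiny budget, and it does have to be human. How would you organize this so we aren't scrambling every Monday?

I'd amend the ethics approval now and have the nurse draw from three or four consenting volunteers in rotation, once it's approved. About 10 mL every two weeks covers you.

Collect into ACD or CPDA-1, split aseptically into sterile tubes, and keep at 2 to 6°C, away from the fridge's back wall. Wash only what you need that day. Cells generally keep for two to three weeks, but track your buffer control and replace them when background lysis rises. Ask your current volunteer to compare against the new donors, if your approval allows.

As backup, ask the blood bank about leftover samples or tubing segments, and whether they need a transfer agreement. Expired units suit pilot work but are more fragile. Bridge any gap with a vendor order, held for pickup.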